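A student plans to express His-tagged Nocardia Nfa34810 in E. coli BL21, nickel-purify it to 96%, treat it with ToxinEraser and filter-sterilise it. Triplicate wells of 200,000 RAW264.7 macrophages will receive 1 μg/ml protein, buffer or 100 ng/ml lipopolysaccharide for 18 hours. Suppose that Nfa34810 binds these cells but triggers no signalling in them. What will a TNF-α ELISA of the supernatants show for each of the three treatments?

The Nfa34810 wells will show low TNF-α, close to the buffer wells, while lipopolysaccharide will give a large rise, roughly to nanograms or tens of nanograms per millilitre. The buffer reading may be above zero because RAW264.7 cells release some TNF-α at rest.

Increased TNF-α secretion requires signalling. Lipopolysaccharide supplies this through TLR4, activating NF-κB and MAP kinases, whereas a protein that only binds leaves production unchanged.

Because the protein comes from E. coli, it is reasonable to ask whether carried-over endotoxin could stimulate the cells. Neither 96% protein purity nor filtration excludes this, but ToxinEraser is a step specifically for removing it. Treated stocks typically retain roughly a few endotoxin units per millilitre or less. Diluting a stock of about 1 mg/ml to 1 μg/ml would then leave less than roughly a picogram of lipopolysaccharide per millilitre, whereas a clear response needs tens to hundreds of times that amount. Carry-over is therefore unlikely to register, and only the positive control should rise substantially above baseline.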